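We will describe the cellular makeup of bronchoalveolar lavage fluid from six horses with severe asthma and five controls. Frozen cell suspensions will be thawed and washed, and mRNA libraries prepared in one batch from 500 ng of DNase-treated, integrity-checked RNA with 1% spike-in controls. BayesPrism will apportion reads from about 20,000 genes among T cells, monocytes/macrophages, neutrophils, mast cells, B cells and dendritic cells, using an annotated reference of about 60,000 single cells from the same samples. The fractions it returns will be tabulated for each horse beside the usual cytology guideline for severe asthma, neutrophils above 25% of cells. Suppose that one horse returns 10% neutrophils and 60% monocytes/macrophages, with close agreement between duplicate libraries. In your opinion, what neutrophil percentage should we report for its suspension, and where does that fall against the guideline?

If this horse were misclassified despite intact RNA, good spike-ins and matching duplicates, where would I look? All those checks concern pooled RNA, and none sees how much each cell contributed. BayesPrism returns shares of reads, and a matched reference doesn't automatically convert them to shares of cells.

That matters because neutrophils are very poor in mRNA, while macrophages are rich in it. To reach 25%, neutrophils need only carry a third as much as the average remaining cell, which is quite plausible. As a rough illustration, I'll give neutrophils a tenth to a fifth of a macrophage's mRNA, and the other cells a third. The 10:60:30 read split then becomes 50–100:60:90 in cells, or about 25–40% neutrophils.

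I also worry about thawing and washing, which preferentially lose neutrophils. The suspension probably underrepresents the fresh lavage to which the guideline applies.

I would therefore report 10% only as the neutrophil share of mRNA, and would not place it against the guideline. The cell percentage is probably two to four times higher and may well exceed 25%, but these data alone can't fix it. Dividing by the reference's mean UMIs per cell type and renormalizing would give an approximation. For classification, I would use a differential count on cytospins of the fresh fluid.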